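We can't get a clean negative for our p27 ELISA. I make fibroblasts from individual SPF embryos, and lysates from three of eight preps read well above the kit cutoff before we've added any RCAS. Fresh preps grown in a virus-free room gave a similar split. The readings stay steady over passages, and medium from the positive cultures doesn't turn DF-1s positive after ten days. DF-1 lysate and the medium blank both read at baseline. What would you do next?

I'd switch to DF-1s for virus work and use their lysate as your negative. Your positive preps are almost certainly expressing Gag from endogenous ALV (ev) loci. SPF flocks are free of exogenous ALV but usually still carry these loci, which segregate among embryos, and the ELISA can't distinguish their p27 from that of RCAS. That fits the embryo-to-embryo split, the steady readings and the failure to transmit, so I'd stop hunting for contamination.

One limit is that DF-1s resist subgroup E, so your transfer test argues against exogenous virus but doesn't exclude infectious endogenous virus.

If you need primary fibroblasts, I'd do the following:

- Keep making preps from single embryos, test each at first or second passage, and freeze plenty of the negatives. Your five negative preps are usable now, and pooling unscreened embryos would bring the background back.
- Run an uninfected sister culture alongside every infection, matched for passage and lysate protein, with RCAS-infected DF-1s as the positive.
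- Ask your supplier for eggs certified negative for group-specific antigen and chick helper factor (gs and chf). Line 0 eggs, which lack ev loci, are the cleanest option if you can get them, and are worth it when endogenous envelope or recombination would matter.

You don't need to prove the cause before moving on. If you want confirmation, run PCR on genomic DNA from all eight preps with published subgroup E and subgroup A envelope primers, using DF-1 DNA and RCAS(A) plasmid as controls. I'd expect E without A. The ELISA-negative preps will probably also carry E sequences because many loci are silent, so keep selecting by ELISA.

If you have to use a positive prep, follow infection with an insert-specific assay, or transfer its medium to DF-1s and assay those. Embryos from this flock may also stain for p19 or p27 in patches that resemble RCAS clones. Because this varies among embryos, negative uninjected controls can't validate staining in an injected one. Map infection with an antiserum or gp85 in situ probe specific to your vector's envelope subgroup (A to D), and confirm expression with a probe for your insert.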